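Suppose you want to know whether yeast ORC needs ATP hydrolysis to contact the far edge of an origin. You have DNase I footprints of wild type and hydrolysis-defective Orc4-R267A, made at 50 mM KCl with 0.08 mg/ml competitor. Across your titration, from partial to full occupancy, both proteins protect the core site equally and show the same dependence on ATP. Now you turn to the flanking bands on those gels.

When would this mutant fool us? In gel shifts with more salt and competitor, ATP fails to stimulate its binding, so empty DNA can masquerade as a hydrolysis effect. There we would turn to wild type with ATPγS. But look at your core site. In these very reactions, even below saturation, the mutant binds normally and responds to ATP. So go ahead with the ordinary comparison. Correct for lane loading, divide each flanking band by its protein-free counterpart, and compare the proteins. If both protect the edge equally, that contact needs no hydrolysis here.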